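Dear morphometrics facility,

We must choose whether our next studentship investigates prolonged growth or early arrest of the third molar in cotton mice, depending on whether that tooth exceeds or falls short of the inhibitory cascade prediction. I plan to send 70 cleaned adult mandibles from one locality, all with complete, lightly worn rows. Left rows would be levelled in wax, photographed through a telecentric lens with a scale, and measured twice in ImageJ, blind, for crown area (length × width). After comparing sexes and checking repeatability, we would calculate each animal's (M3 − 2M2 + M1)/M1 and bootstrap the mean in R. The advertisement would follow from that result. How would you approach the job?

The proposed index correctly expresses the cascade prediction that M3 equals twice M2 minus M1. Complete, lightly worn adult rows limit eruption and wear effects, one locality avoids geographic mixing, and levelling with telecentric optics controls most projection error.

The decision, though, treats a large or small third molar as a fact about the tooth. Could it depend on the measure chosen? Each area ratio is a length ratio multiplied by a width ratio. A broad second molar raises the area prediction, with double weight, while a narrow third molar lowers the observed value. Neither affects length. The same tooth could therefore be longer than predicted yet smaller than predicted in area, and repeat measurements or bootstrapping of area would never reveal this. Both are reasonable measures of size, and whether they disagree in these mice has to be checked.

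Make one change, which needs no extra measuring: calculate the index and its 95% interval for length as well as area in the same 70 rows. Let the sign guide the studentship only when both intervals lie on the same side of zero. If they do not, state each result separately and examine the width ratios before advertising any developmental explanation.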